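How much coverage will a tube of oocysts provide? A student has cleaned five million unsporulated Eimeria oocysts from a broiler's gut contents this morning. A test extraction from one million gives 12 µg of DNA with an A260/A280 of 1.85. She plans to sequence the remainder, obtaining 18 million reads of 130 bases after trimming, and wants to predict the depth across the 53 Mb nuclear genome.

A sequencer samples DNA roughly in proportion to mass. With parasite nuclear mass N, organellar mass O and contaminant mass C, the useful fraction is f = N ÷ (N + O + C), and depth = reads × trimmed length × f ÷ genome size.

Assuming f = 1 predicts 44×. However, a million unsporulated oocysts contain only about 0.12 µg, so her f is at most about 0.01 and her depth about 0.4×.

Sporulation takes each oocyst from two genomes to eight. That quadruples N but leaves C dominant. O ends up at only a few percent of N, so it hardly affects the result.

The remaining way to raise f substantially is to shrink C. She should keep the oocysts agitated in 2% potassium dichromate at about 21°C for five weeks, then wash, bead-beat and extract. Total yield should fall while depth can climb by a factor of several tens, mostly after sporulation.

Contaminant decay is the likely explanation, though easier oocyst breakage may contribute. Since its rate is uncertain, she should follow nuclear copies per nanogram by weekly qPCR until they plateau, then measure f by shallow sequencing.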